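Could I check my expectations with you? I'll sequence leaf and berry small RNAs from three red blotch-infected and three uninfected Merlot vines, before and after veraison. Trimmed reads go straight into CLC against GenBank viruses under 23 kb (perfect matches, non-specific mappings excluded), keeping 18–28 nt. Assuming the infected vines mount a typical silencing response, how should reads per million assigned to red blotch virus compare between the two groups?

What catches my eye is that the reads go to the viral database without first being filtered against the grapevine genome. Most will be host RNAs, and they are short, so could some match red blotch by chance and be counted as viral?

The virus has a genome of about 3.2 kb, giving roughly 6,400 possible matching positions across both strands. There are about 70 billion possible 18-mers, so a given 18 nt host sequence has roughly a one in ten million chance of matching perfectly. At 21 nt, that falls another 64-fold. Even with millions of distinct sequences in a library, I'd expect only a handful of matches at most. Across the whole database you will collect some stray hits, but very few should land on this one small genome. Your vines are also all Merlot, so any such background should be similar in both groups. To blur the comparison, a host RNA would have to match the virus and also be about as abundant as the entire antiviral response, which is very unlikely. Skipping host subtraction won't change your answer.

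So the infected vines should give far more red blotch reads per million, probably by orders of magnitude, while the uninfected vines sit at or near zero. A trace in the controls could come from chance matches or index misassignment during sequencing. In the infected vines, expect mainly 21 and 22 nt reads, with some 24 nt reads as is usual for a geminivirus, coming from both strands and spread along the genome with hotspots.

The size of the signal will vary among vines, between leaf and berry, and across veraison, and I wouldn't try to predict those rankings. The contrast between infected and uninfected vines should be clear in both tissues at both stages.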